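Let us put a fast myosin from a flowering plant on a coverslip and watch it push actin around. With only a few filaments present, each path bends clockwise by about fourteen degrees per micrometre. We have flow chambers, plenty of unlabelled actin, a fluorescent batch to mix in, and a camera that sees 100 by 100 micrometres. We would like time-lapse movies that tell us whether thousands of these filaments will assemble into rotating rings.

A movie of ring formation begins with the pipette. Liquid passing through the chamber aligns the actin, so when the motors start, filaments stream along that axis. Rings appear as filaments veer out of the streams, meet and gather into closed paths. You therefore need enough neighbours for collisions, which is why piling on actin sounds sensible. Yet neighbours also seem to stabilise the streams. At two or three times the appropriate density, with space still available, expect fewer rings and a wait roughly twice as long. Go higher and your field may never show one while you watch.

Begin by checking whether more myosin tightens those single tracks, and stop when it no longer does. If fourteen degrees is the plateau, 115 divided by fourteen gives about eight micrometres, a rough lower estimate of ring diameter.

Now make the choice that matters most, and aim for fifteen filaments per square micrometre, around where collective motion sets in. Try 2.4 micromolar filamentous actin, with one filament in a thousand fluorescent. Density is the visible count divided by the product of area and labelled fraction, so our camera should see about 150.

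Let the actin bind in the absence of ATP, rinse out whatever is loose, and only then supply ATP. Skip methylcellulose, because it can destabilise rings. Record from that moment for fifteen to twenty minutes, keeping the light low. Rings may appear within a couple of minutes, but some will unravel, so count after ten.

Look for rings that remain in place and turn clockwise, allowing for about a tenth of the filaments going against the traffic. If you still have streams, reduce the actin and check the rinse. If you have only independent orbits, increase it.

Our knowledge here rests largely on one myosin, and lower densities might work too. Test nearby loadings whenever you change the motor, filament length or additives.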